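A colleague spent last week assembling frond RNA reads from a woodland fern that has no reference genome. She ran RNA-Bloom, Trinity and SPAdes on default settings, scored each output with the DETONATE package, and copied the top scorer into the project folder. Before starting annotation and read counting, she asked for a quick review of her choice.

Most people would likewise keep the RSEM-EVAL winner from DETONATE. However, that score follows completeness and forgives heavy duplication and misassembly, despite penalizing size. TransRate prefers clean assemblies, even fragmented ones, and may reverse her ranking. Picking the score largely picked the assembler.

Experience varies between labs, so she should check by running both on identical reads. If they disagree, she should shortlist by complete BUSCOs and proteins spanned by single contigs. Among similarly complete candidates, she should keep the one with the fewest duplicated BUSCOs and the smallest fraction of uncovered bases.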